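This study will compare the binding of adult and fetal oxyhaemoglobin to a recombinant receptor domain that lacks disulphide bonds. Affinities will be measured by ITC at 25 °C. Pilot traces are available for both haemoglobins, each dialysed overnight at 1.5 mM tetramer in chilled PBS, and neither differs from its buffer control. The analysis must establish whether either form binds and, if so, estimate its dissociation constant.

**Eligibility.** Sample history will be reviewed before fitting. Flat runs using millimolar oxyhaemoglobin held overnight without reductant, including both pilots, will be classed as inconclusive. Such storage can suppress binding despite refrigeration and a normal spectrum, probably by oxidising surface residues.

**Replacement data.** Fresh proteins will be dialysed overnight at 4 °C against PBS freshly supplemented with 1 mM β-mercaptoethanol. We will inject 1.3 mM tetramer in 2 μL increments into 150 μM receptor, subtract a full haemoglobin-into-dialysate titration, and fit affinity, enthalpy and stoichiometry.

**Validation.** Because the need for reductant is not established across receptors, a known binder will be tested against pilot and protected stocks. Binding confined to protected stocks will identify a handling failure. Affinities will be cross-checked by titrating 700 μM receptor into 30 μM haemoglobin immediately after gel filtration, subtracting receptor dilution heats.

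**Negative findings.** We will report no detectable binding only when properly prepared samples also give no signal at a second temperature and by pull-down or NMR.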